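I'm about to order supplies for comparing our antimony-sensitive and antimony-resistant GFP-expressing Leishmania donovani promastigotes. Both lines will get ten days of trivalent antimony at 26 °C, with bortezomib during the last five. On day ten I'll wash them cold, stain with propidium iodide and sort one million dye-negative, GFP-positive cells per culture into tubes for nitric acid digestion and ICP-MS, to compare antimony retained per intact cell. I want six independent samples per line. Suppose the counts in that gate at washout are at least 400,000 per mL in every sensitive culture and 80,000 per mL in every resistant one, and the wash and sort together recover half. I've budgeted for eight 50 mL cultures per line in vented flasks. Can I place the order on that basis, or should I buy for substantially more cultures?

The resistant line sets our limit, so we start there. At 80,000 gated cells per mL, a 50 mL culture holds four million, and recovering half leaves two million, twice what we need. A sensitive culture holds at least twenty million and delivers ten million. Each flask can therefore supply its own sample without pooling.

Should we discount those figures for ten days of antimony and five of bortezomib? The combination could kill many cells or dim their GFP, but our counts are taken at washout and within the dye-negative, GFP-positive gate, so those losses are already included. It may seem odd that the resistant line gives fewer cells, but we have budgeted on that lower figure. Likewise, losses in centrifugation and sorting are covered by the stated recovery, which would have to fall from a half to below a quarter before the poorest culture came up short.

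Next we ask whether eight flasks give six independent samples. Grown and treated as separate replicates, they do, with two spares per line for contamination or a clogged sort. Evaporation is modest at 26 °C, and even an assumed 10% loss of volume would leave us 1.8 million sorted cells.

That leaves the measurement itself. Antimony could leak or be pumped out between washout and collection, particularly if the resistant cultures take longer to sort, but that depends on time and temperature, and extra flasks would not help. As for detection, ICP-MS is very sensitive to antimony, and nothing here suggests that your million-cell sample needs enlarging. Neither point changes the order.

On the counts and recovery you have given, we can be confident that eight 50 mL cultures per line are enough, so place the order as budgeted. On the day, keep the cells chilled throughout the sort as well as the wash, to limit the risk of efflux distorting the comparison.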